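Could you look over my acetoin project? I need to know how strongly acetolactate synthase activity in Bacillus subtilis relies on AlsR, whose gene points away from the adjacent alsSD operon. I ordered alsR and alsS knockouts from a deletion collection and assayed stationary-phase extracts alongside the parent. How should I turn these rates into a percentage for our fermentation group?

Hold off on the percentage until you know which bases your alsR strain lost. Collections follow the gene boundaries accepted when they were built, and a deletion can cut into a neighbor. In E. coli, the Keio yqhC knockout also removes the start of its target, yqhD. Similar damage to alsS would imitate total reliance on AlsR. One locus cannot tell us how often this happens, so check yours.

1. Get the collection's primer records and find the homology arms in the parent genome. The DNA between the arms is gone. Without records, sequence both cassette junctions.
2. Inspect both strands of today's annotation for lost coding sequence, promoters, ribosome binding sites and AlsR binding sites.
3. If alsS or its control region is affected, describe the strain as a combined disruption. Make and sequence a smaller deletion within alsR that preserves the intergenic DNA.
4. Using a verified strain, calculate 100 × (parent − alsR mutant) / (parent − alsS mutant). This assumes equal background activity, which a double mutant lets you check.
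5. Supply alsR alone on a plasmid. It should rescue a clean deletion, but cannot repair alsS.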